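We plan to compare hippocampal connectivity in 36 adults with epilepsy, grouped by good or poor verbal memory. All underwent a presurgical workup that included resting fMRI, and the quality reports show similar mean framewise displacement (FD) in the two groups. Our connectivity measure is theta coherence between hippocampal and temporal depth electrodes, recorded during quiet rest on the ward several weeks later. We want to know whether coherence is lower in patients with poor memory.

Similar mean FD would be insufficient reassurance if connectivity came from the fMRI runs, where differences in the spikiness or timing of movement can alter correlations. Here it comes from implanted electrodes on another day, so movement in the scanner cannot have contaminated it, and FD needs no further analysis.

We will proceed conventionally, using bipolar references, rejecting epochs with artifacts or epileptic discharges, and estimating 4–8 Hz coherence from equal amounts of data per patient. We will regress coherence on memory group, age and electrode separation, and report the group coefficient with its confidence interval.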